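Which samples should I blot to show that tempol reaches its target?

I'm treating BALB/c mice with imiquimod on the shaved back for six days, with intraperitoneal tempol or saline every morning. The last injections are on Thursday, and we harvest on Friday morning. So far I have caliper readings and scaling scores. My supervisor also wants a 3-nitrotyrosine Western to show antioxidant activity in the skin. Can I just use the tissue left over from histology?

That blot could make a working drug look inactive. Tempol lowers skin 3-nitrotyrosine within 30 minutes, but the signal is back at diseased levels by 24 hours, even when the lesions improve.

On Friday, take your caliper readings, give one more tempol or saline injection, and euthanize each mouse 30 minutes after its own dose. Snap-freeze the skin immediately. Confirm that saline-treated lesions exceed healthy skin, then compare tempol with saline and report the interval. The timing evidence is limited, so add collection times if you need the peak or duration.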